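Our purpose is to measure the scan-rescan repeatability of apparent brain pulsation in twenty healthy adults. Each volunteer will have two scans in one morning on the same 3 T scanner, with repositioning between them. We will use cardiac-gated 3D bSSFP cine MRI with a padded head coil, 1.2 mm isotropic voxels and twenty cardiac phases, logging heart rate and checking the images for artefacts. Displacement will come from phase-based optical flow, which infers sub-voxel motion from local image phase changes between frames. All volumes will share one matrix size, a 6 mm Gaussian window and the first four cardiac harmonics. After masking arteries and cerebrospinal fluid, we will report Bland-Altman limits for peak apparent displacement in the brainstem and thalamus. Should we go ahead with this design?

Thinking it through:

The two scans share a person, a scanner and a processing pipeline, so any disagreement should come mainly from physiology, head position and noise. Heart rate could fall as a volunteer relaxes, changing both the pulse and its sampling. At 60 beats per minute, twenty phases are 50 ms apart, and at 75 they are 40 ms apart. Either way, twenty phases comfortably support four harmonics, which need only nine samples per cycle. A real change in the pulse belongs in scan-rescan variability, and a consistent order effect would appear as the Bland-Altman bias, with the heart rate log available to interpret it.

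Repositioning changes the shim and the way anatomy falls on the voxel grid. Off-resonance bands in bSSFP can therefore move, particularly near the brainstem, and flowing blood or cerebrospinal fluid can produce signal changes that resemble motion. However, a stationary band does not itself oscillate with the heartbeat, the images are being checked, and the strongest flow signals are masked. Whatever positional sensitivity remains is part of what a repeat examination would encounter, so I would want it included.

I also wonder about measuring displacements much smaller than a 1.2 mm voxel. Local phase changes continuously as an edge moves, so voxel size is not a hard detection limit. The 6 mm window and harmonic cutoff may flatten peaks, and neighbouring fluid may still contribute after masking. But identical matrices and filters give both scans the same treatment. A shared bias would undermine a claim about true tissue displacement, whereas the stated quantity is apparent displacement.

With twenty pairs, each limit of agreement has a standard error of roughly the square root of three over twenty, or 0.39 standard deviations of the differences. That is modest precision, but adequate for a useful repeatability estimate.

I am fairly confident that the design measures what it sets out to measure, and I would go ahead as planned.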